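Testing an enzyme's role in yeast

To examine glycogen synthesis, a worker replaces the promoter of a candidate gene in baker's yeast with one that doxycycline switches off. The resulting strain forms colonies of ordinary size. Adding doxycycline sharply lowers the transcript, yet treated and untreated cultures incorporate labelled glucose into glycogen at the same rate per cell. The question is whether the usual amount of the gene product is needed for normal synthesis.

Answering this requires the strain with its original promoter. The replacement may supply too little protein even when switched on, leaving both cultures deficient despite healthy colonies. Their ratio conceals any loss they share.

Measure synthesis per cell in both strains, with and without doxycycline, and divide each engineered rate by the parental rate in the same medium. Examine the untreated pair first, with confidence intervals. A value near one validates the simple on/off comparison. Two equally low values mean that the strain was defective before repression, and they give no evidence that normal expression is dispensable.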